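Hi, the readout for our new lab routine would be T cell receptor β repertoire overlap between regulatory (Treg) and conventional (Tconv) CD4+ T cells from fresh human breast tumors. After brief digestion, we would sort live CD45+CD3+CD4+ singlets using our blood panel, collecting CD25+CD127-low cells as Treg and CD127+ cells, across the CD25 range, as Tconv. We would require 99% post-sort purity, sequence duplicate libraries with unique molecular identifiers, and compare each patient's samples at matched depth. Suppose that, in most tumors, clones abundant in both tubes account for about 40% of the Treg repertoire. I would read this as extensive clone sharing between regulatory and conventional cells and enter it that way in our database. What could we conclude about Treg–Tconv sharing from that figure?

If regulatory and conventional cells really share many clones, the same abundant sequences should appear in both tubes, as described. The question is whether separate lineages could produce that picture too.

Sequencing and sorting errors seem unlikely to do so. Molecular identifiers, duplicate libraries and matched depth limit amplification and sampling artifacts. At 99% purity, a clone making up 5% of one tube would contribute only about 0.05% to the other, which is hardly abundant. Unrelated cells can share a β chain, but coincidence is a poor explanation for so much overlap among expanded clones.

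Purity, however, only shows that cells fall within the chosen gates, and these gates come from blood, where most conventional cells are resting. Conventional cells responding to antigen raise CD25 and lose CD127. An expanded conventional clone in a tumor could therefore have its quieter members in the CD127+ tube and its activated members in the Treg tube. Because expansion and activation go together, this would particularly affect the abundant clones behind your figure. Conversely, accepting CD127+ cells at any CD25 level could admit some true Tregs to the Tconv tube. Either error could recur across patients, replicate well and pass the purity check. How much of the 40% they would explain is unknown, since nothing in the plan establishes identity independently of the gates.

The figure would therefore show overlap between CD25+CD127-low and CD127+ cells, and I would enter it under that description, without concluding that Treg–Tconv sharing is extensive. Before adopting the routine, run paired single-cell receptor and RNA sequencing on both fractions from a few tumors. Reserve the sharing label for clones containing both conventional cells and cells with a full regulatory program, since activation alone can induce FOXP3.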